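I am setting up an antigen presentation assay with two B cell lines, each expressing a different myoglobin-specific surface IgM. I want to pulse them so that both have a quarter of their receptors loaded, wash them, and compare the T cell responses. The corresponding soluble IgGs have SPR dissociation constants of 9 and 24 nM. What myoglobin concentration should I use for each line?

Read both doses from titrations on your lines. Soluble KDs can misrank membrane receptors, so calculated doses could produce unequal loading that looks like a presentation difference. How often this happens is unknown. Using a Fab stain, gate on equal surface IgM, then titrate myoglobin with your exact pulse and washes. Subtract background, divide by the saturated signal, and find the concentration giving 0.25. Also follow the loss of labeled myoglobin in excess unlabeled competitor, calculating half-life as 0.693/koff, because equally loaded cells may retain antigen very differently.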